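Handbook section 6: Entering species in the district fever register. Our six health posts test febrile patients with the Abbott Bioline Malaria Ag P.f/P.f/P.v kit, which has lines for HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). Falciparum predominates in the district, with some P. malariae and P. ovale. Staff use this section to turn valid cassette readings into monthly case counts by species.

1. Write down every line and take a dried blood spot before treatment, so that species can be checked later.
2. **Enter T2 alone as "malaria positive, species unresolved", never as presumed falciparum.** Most malariae and ovale infections appear to produce exactly this pattern, so following the printed label hides them and inflates falciparum counts.
3. Count these entries in total malaria, but withhold them from the falciparum column until confirmed, because the line does not establish species.
4. Enter T1, with or without T2, as falciparum and T3 alone as vivax. Malariae and ovale are not expected to trigger T1 or T3, though coinfection remains possible.
5. Ignore band darkness, because cross-reactions can be strong.
6. Treat unresolved patients promptly under national guidelines, covering falciparum, since some will have it.
7. Obtain four-species PCR or expert microscopy. Ovale patients need recalling for assessment for relapse prevention, and only PCR-confirmed falciparum warrants deletion testing.
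8. Compare line patterns with PCR for each species separately. Evidence is limited and varies between laboratories, so our district may differ.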